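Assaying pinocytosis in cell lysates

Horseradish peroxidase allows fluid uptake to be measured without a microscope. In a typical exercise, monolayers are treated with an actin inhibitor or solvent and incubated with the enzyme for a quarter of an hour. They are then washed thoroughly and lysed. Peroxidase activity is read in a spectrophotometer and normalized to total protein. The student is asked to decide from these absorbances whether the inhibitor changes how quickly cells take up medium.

A lysate contains only the tracer that the cells have kept. Some cells discharge over a third of their internalized marker within five minutes, and an inhibitor such as Latrunculin A can suppress discharge along with uptake. Equal absorbances may then conceal an entry defect of half or more.

Entry should be measured with a pulse of about one minute, timed separately for each dish and ended by cold washing. Subtract a blank exposed to enzyme on ice. To gain signal, develop the color reaction for longer while keeping the pulse brief. Include 3-, 5- and 10-minute pulses at constant total inhibitor exposure, and check that early control uptake is roughly linear.

Exit requires its own assay. Load untreated monolayers for two hours, wash, add inhibitor or solvent, and lyse at close intervals over five minutes. If the initial fractional loss per minute is k, keep the pulse below 0.2/k. This check matters because rates are poorly established across cell types. Slower release, combined with an uptake deficit that shrinks over time, shows that both processes are impaired.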